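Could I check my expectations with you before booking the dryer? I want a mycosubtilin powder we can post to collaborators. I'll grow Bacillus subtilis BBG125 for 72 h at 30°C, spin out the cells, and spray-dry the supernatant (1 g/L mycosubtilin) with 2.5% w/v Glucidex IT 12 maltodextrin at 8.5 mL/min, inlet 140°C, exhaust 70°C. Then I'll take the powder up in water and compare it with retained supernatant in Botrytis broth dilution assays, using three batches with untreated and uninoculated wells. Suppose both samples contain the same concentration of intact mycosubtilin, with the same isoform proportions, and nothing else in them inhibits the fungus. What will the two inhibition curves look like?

Let me start with what the fungus sees. Mycosubtilin acts on sterol-containing membranes, and its potency depends on its concentration and on which fatty acid isoforms are present. You've specified that both match and that nothing else is inhibitory, so heat damage and losses in the dryer don't enter into this comparison.

That leaves the maltodextrin. At 25 g/L against 1 g/L, you have a 25-fold mass excess, so could it hold on to the mycosubtilin? It would have to stay undissolved or bind the lipopeptide tightly after dilution. A DE 12 maltodextrin dissolves readily at this concentration, so the glassy matrix disappears when you add water and releases what it held.

As for binding, a well containing, say, 10 mg/L mycosubtilin would have 0.25 g/L maltodextrin, or roughly 0.15 mM of chains. Tying up half the lipopeptide at that level would take an affinity like that of a good cyclodextrin complex. These mostly short, flexible chains have no preformed cavity and associate only weakly with fatty tails. Each dilution favours release further, as does uptake into fungal membranes. I wouldn't expect a shift you could see in a twofold series, and that little carbohydrate adds almost nothing to a normal broth.

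So go ahead and book the dryer. Plotted against mycosubtilin concentration, the two curves should overlap within assay scatter across your three batches. Growth will match the untreated wells at low concentrations, fall over the same range, and reach the uninoculated baseline at high concentrations, giving essentially the same IC50 and the same MIC, give or take the usual single dilution step.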